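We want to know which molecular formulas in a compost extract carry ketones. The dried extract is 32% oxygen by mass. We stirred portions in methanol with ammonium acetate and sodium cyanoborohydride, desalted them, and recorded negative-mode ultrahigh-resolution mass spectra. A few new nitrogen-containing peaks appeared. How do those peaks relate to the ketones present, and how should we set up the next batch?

Each ketone converted to a primary amine gains 1.0316 Da. Approximately, product signal = ketone amount × fraction converted × fraction recovered × instrument response. A weak signal therefore need not mean few ketones.

Simple kinetics suggests that conversion levels off as reagent increases. In natural organic matter, however, labeling can peak and then fall, with five times the best dose giving about half the nitrogen-containing signal. One weak spectrum thus fits two doses, one on each side of the peak. This decline cannot be derived, because its cause is unknown, and evidence from river material may not transfer to compost. It must be measured.

Oxygen in millimoles is milligrams × oxygen fraction / 16, so 2 mg contains 0.04 mmol. Center a series on 10 equivalents of ammonium acetate and 2 of cyanoborohydride, or 0.40 and 0.08 mmol. Add fivefold lower and higher doses and replicate reagent-free controls. After 48 hours, choose the dose where nitrogen-containing signal and extracted nitrogen both peak.

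Longer stirring then raises conversion but lowers carbon recovery. Since conversion stays incomplete, ketone abundance is an approximate lower bound.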